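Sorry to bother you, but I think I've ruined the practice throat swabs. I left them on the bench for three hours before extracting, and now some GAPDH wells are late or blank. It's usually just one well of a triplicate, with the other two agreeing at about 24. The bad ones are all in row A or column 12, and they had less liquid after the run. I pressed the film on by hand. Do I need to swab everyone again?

No, you don't need to swab anyone again, and you haven't ruined them. This looks like evaporation during the PCR run. Row A and column 12 are on the plate's edge, where hand-pressed film tends to lift, and the missing liquid is the giveaway. Damage on the bench would affect all three wells of a sample, since they share one extract. Two wells agreeing at about 24 show that you have plenty of good material.

Rerun the affected samples from your existing extracts, thawed on ice, mixed and briefly spun. Make sure the top of the plate is dry, centre the optical film, and rub it down firmly in both directions with a sealing paddle or the edge of a plastic card. Then go around all four edges and the corners again, and hold the film down as you tear off the tabs, because that can lift the ends. Spin the plate for about a minute and check that the levels look even before loading it.

If the edge wells still lose liquid, check that the film suits the plate, that the heated lid is on (usually about 105 °C), and whether your machine needs a compression pad. You can use just the inner wells meanwhile. If the same edges keep drying out despite a good seal, ask whoever looks after the machine to check the lid pressure.

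For a practice run, you can also reasonably keep today's results. Exclude the wells that visibly lost volume, note why, and average the remaining two if they agree within about half a cycle. Then only samples with fewer than two good wells need repeating.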